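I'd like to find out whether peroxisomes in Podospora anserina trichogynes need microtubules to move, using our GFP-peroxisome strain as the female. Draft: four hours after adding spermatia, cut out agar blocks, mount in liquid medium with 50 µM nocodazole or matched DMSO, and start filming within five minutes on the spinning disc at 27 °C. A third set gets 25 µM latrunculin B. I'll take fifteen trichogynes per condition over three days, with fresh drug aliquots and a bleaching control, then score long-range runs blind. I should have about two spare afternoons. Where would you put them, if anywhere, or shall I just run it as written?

Cutting and submerging the block could disturb the trichogynes through wounding, osmotic change or reduced oxygen, but your DMSO mounts go through all of that too. If they show healthy long runs, the handling is tolerable, and the same comparison covers the solvent. Illumination can make peroxisomes fade or slow down, which the bleaching control and identically imaged vehicle samples address. Fresh aliquots, three days and blind scoring leave little to gain from simply adding more cells.

The agar does something besides hold the specimen, though. It is a drug-free reservoir, and in a thin mount it can appreciably dilute what you add. Trichogynes are also aerial hyphae, so their surfaces may wet poorly and trap air. Meanwhile, nocodazole is poorly soluble in water, and its potency varies considerably among fungi. Together, these make it uncertain that a nominal 50 µM will have removed the microtubules within five minutes.

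That matters most if the peroxisomes keep moving. You could be seeing transport that needs no microtubules, or transport along microtubules that survived, and the GFP-peroxisome channel cannot distinguish them. Latrunculin would not settle it, since losing actin disrupts growth and cytoplasmic flow and could slow peroxisomes indirectly. Nor would arrested vegetative hyphae nearby prove that the drug worked in a trichogyne.

So I would put both afternoons into looking at microtubules in the trichogynes themselves, using your exact mounting procedure with nocodazole and DMSO. Use a fluorescent tubulin strain as the female if you have one, or otherwise tubulin immunostaining, and compare roughly five, fifteen and thirty minutes. If microtubules are clear in DMSO and gone by five minutes in the drug, run the draft as written. If they disappear later, delay filming to that point in every condition. If they persist, preincubate the blocks in a larger volume or switch to benomyl, and start the main experiment once the same readout shows that they are gone.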